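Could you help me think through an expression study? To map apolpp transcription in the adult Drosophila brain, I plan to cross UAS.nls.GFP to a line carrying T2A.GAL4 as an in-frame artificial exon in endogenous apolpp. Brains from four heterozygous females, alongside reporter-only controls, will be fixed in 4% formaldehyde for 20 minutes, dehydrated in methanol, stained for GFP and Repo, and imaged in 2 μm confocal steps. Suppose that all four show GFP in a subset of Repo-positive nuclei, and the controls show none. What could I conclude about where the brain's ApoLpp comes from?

The obvious reading is that some adult brain glia transcribe apolpp. GAL4 is translated from the endogenous transcript, Repo identifies the labelled nuclei as glial, and the blank controls exclude reporter leak and nonspecific staining.

A cassette that failed to make working GAL4 would undermine the map, since cells would stay dark whether or not they expressed the gene. But that failure would give you no GFP, and you would have it in all four brains, only when the insertion is present. Your result would itself show that the cassette works.

So the reading holds: a subset of glia expresses apolpp in adult females, making those cells a likely local source of ApoLpp. Because nuclear GFP marks the expressing cells and does not follow the secreted protein, it won't tell you what share they supply relative to ApoLpp arriving from the fat body. You could conclude that the brain has its own glial site of expression, so its ApoLpp need not all be imported.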